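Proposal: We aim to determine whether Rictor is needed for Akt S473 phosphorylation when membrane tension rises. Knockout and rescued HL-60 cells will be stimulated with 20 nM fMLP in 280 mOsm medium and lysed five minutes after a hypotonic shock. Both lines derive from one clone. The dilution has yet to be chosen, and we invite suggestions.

Review: Clonal differences often trouble knockout comparisons, but the matched rescue addresses them.

The open choice involves driving a regulated property indirectly. Compensation can erase a moderate stimulus, so its size cannot be chosen by proportion. A convenient twofold dilution might leave tension steady in both lines, and the missing Akt increase could be misread as showing that this pathway ignores tension.

Stimulated HL-60 cells can preserve tether force and polarity at 140 mOsm, probably using membrane reserves or volume control. At 70 mOsm, force increases and polarity fails. Laboratories differ on this, so establish it locally.

Test one, two and three volumes of water containing 20 nM fMLP. Pull tethers from the same cells before and five minutes after addition, and adopt the weakest shock that dependably raises force in both lines. Report their starting forces too, since different baselines can converge at 70 mOsm.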